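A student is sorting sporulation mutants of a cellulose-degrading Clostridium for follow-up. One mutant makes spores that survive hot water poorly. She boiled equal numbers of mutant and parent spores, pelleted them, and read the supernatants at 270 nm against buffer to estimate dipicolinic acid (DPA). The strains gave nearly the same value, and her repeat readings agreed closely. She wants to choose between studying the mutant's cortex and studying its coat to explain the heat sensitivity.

**1. Is she ready to narrow the search to those two structures?**

No, because that choice assumes DPA is normal. Nucleotides and proteins also absorb at 270 nm, and a buffer blank removes neither. Spores almost devoid of DPA can shed enough absorbing material, even without heating, to match a boiled parent sample. Repeat readings simply reproduce that bias. Since DPA loss itself causes wet-heat sensitivity, she could spend months on the wrong structure.

**2. What should she measure first?**

Above all, every preparation needs its own unboiled control and a DPA-specific measurement.

She should grow about three independent preparations per strain and count the spores, since DPA loss can change counts per OD600 unit. From each, she takes two 1 ml aliquots of about 2 × 10^7 spores, boils one for an hour, and keeps the other at 37°C for that hour. After pelleting, she records both supernatant readings and ΔA270 = boiled − unboiled.

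Next she mixes 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes she reads emission at 545 nm, exciting at 270 nm, and subtracts the terbium-free signal. Standards go in the same buffer because phosphate can suppress fluorescence. Within their linear range:

DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

**3. How should the outcome guide her project?**

If the assays conflict, she should believe terbium, provided DPA spiked into the extract is recovered. Normal content makes structural work reasonable. Strong fluorescence without boiling suggests leakage or premature germination. If DPA is absent, she should sporulate the mutant with 100 µg/ml DPA. Rescue points to a synthesis defect, while failure suggests faulty uptake without proving it.

The high background is known from DPA-less Clostridium difficile mutants. Its frequency elsewhere is unknown, so her present readings leave the question open.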